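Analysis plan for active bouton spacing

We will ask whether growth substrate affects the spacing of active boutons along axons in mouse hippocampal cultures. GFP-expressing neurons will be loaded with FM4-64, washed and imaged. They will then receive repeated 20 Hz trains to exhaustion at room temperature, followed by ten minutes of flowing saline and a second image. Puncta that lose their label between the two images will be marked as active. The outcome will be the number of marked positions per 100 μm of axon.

Dye clearance matters when the speed of FM4-64 loss is used as the speed of exocytosis. In that kind of experiment, saline flow may remove released dye too slowly, and the scavenger Captisol can quicken destaining. Because that effect is described only qualitatively and is not uniform between labs, rate measurements warrant a check of FM4-64 against FM2-10, with and without scavenger.

This study uses only the positions of puncta that have unloaded by the end. Repeated exhaustive trains and a long wash give dye ample opportunity to leave, and a delay in its departure does not move a bouton. The usual before-and-after analysis therefore applies.

1. Images will be coded to conceal substrate. Acquisition settings will be the same for both images and all groups.

2. Each pair will be aligned using the GFP channel. Fields with a focus shift or detached axons will be excluded before decoding.

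3. Local background will be subtracted, and the final image will be subtracted from the loaded image.

4. Puncta will be detected in the difference image using size and intensity thresholds fixed in advance. The intensity threshold will exceed the changes seen in unstimulated fields imaged on the same schedule, so that bleaching and passive loss are not scored as activity.

5. Axons will be traced in the GFP channel, and only puncta centered on a traced axon will be counted. Crossings where ownership is ambiguous will be omitted from both counts and lengths.

6. Counts will be divided by traced length and multiplied by 100, with length in micrometers. Values will be averaged per coverslip, and substrates compared with culture preparation as a blocking factor.

We will use plain saline, with no scavenger or second dye, and report the difference in active bouton density with its confidence interval.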